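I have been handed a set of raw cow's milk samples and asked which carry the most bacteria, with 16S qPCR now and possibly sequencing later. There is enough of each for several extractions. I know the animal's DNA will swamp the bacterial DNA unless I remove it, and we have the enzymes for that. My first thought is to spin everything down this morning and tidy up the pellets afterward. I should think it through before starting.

What else will come down? Casein will, as a clot with my cells inside. I could give the clot a quick dose of EDTA, but having enough to bind the calcium does not make that as good as dispersing the casein beforehand. What remains probably interferes with proteinase K. I should expect a penalty of around 1.6–2 cycles, and since signal scales as (1 + E)^ΔCt, that is three- to fourfold at an efficiency E near 1.

So nothing enters the centrifuge until each 45 mL of milk has been mixed with 3 mL of 0.5 M EDTA, pH 8.0, and 2 mL TE.

Then I will spin at 13,000 × g, 4 °C, for 20 minutes and look for an unclotted pellet. I will remove the fat, resuspend in the last 1 mL of supernatant, spin for a minute at 16,000 × g, and leave the pellet in 100 µL.

Host removal comes next. That takes 880 µL quarter-strength Ringer's plus 20 µL proteinase K at 20 mg/mL, for half an hour at 55 °C. After five minutes at 5,000 × g, I discard the liquid and add 10 U DNase I in 100 µL of buffer with magnesium. It gets 20 minutes at 37 °C, then 10 at 85 °C to stop it.

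To open the bacteria, I need half an hour of lysozyme and mutanolysin, half an hour of proteinase K, and bead-beating, followed by column cleanup. A tenfold drop in total DNA should not alarm me, because my test is 16S signal relative to blanks. Any libraries will get about 20 cycles plus 10 for barcoding, with weak reactions pooled from replicates.

The support for this order is slim, and dose or exposure time may explain part of the benefit. I will try both orders on replicates of one spare milk, diluting templates to look for inhibition. After that, every sample gets the same order, or my ranking could just reflect my handling.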